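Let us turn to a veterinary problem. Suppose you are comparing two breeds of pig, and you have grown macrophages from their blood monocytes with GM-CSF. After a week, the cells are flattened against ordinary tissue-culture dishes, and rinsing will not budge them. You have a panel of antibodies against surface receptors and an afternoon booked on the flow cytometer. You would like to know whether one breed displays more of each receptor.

A cytometer can only report the antibody targets that survive the trip out of the dish. Accutase has a gentle reputation, but it contains proteases. On tightly attached mouse GM-CSF macrophages, using it at 37°C dims CD11b, while a short spell at room temperature largely spares it. So the natural move, incubating until everything floats, may erase part of your answer. Nor can you assume both breeds would lose the same share.

What should you do? Rinse with calcium- and magnesium-free PBS, add room-temperature Accutase, and set a timer for ten minutes. When it rings, collect the loose cells into cold medium with serum. Gently scrape up the others and put them in the same tube.

Now, that timing comes from limited mouse evidence, so you must test it for pigs, receptor by receptor. For each breed, scrape companion dishes after fifteen minutes in EDTA on ice. Divide Accutase brightness by EDTA brightness in equivalent live gates, and compare survival and subsets too. If the ratio sits below one beyond replicate noise, cut the time or drop the enzyme.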